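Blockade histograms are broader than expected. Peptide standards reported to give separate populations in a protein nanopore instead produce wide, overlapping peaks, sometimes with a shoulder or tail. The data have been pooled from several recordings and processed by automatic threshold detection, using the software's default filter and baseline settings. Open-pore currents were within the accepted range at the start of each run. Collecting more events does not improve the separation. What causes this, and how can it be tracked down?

The likeliest cause is pooling recordings that don't quite match. Pores can all pass an open-current check yet differ enough to shift the peaks, and drift from evaporation, temperature or electrode offset adds to this during a run. More events cannot average away those systematic differences.

Start by plotting each recording separately, expressing every blockade as I/I0 using the baseline immediately around that event. Narrow peaks at different positions indicate variation between runs, which you can correct with a common reference peptide. Then plot I/I0 against time. A slope suggests drift, while a step suggests a change in the pore or a second insertion.

If individual runs are still broad, suspect the processing. Short events never reach full depth through the filter, and threshold detectors often include the edges in the average. Plot depth against log dwell time and look for a tail curving towards shallow blockades at short times. Keep events longer than about three filter rise times, roughly 100 microseconds at 10 kHz, and measure only the plateau. Report the fraction discarded, since this selects against fast peptides. Inspect a few dozen fits too, checking that the baseline isn't following the blockades and that events aren't being merged or split.

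A shoulder that survives among long, flat events from one pore may be real, reflecting two entry orientations, different conformations or an impurity. Run each standard alone from a fresh aliquot, and check any suspect stock by LC-MS.

For the next recording, match the published pore variant, salt, pH, voltage and bandwidth. Use freshly chlorided electrodes, cover the chamber, hold the temperature steady and check the offset before and after. Sample at five or more times the filter cutoff. If single standards remain broad, reduce the noise with a smaller bilayer, or lengthen the events by cooling or adjusting the voltage, so that each level is measured more precisely.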